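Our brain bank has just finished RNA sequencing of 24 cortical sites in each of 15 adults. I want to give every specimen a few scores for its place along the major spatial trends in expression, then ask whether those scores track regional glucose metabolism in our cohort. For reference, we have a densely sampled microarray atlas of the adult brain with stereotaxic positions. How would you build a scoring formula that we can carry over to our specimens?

Train the formula on the reference's full anatomy, including cerebellum, brainstem, and deep gray matter. Matching the reference to your cortical specimens sounds prudent, but it removes strong positional contrasts that help determine the gene weights. Every later metabolic comparison inherits those weights.

First, reduce both datasets to shared genes, and remove reference donor effects across structures jointly. Fit partial least squares predicting standardized (|x|, y, z) from expression. Cross-validate, anticipating three components, and save the rotation matrix R from the final fit.

Next, put your expression values on a comparable scale, center them, and calculate T = XR. Because your cohort contains only cortex, interpret relative scores among sites. Correlate regional means with the reference's cortical scores. Expect strong agreement for the first two gradients and less dependable agreement for the third.

Finally, regress regional metabolism on the scores together, with a spatial null and a position-only comparison. Whole-brain training is not proven superior beyond one atlas, so also carry over cortex-trained weights and bootstrap the change in R².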